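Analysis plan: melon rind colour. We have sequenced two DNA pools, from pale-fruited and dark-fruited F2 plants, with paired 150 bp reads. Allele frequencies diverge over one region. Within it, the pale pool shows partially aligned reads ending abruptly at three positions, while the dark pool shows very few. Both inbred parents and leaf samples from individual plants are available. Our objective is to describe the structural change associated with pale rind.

We will treat the three positions as unverified candidates. Joining them into a rearrangement could mislead us, because reads from sequence absent from the reference can collect on a short repeat at an unaltered position. Such reads follow the pale allele into its pool, so enrichment cannot establish their origin.

After recording mate and supplementary positions, we will search the matched and clipped segments against the genome. Every candidate will then receive its own long-range PCR, primed in cleanly mapped flanks with generous extension time, followed by long-read sequencing. The homozygous parents will supply the template, since shorter alleles could dominate amplification from pools. Positions where the pale parent matches the reference will be classed as probably intact.

The recovered allele will be corrected with short reads and placed in the reference according to its flanks. Both pools will then be realigned. We will accept it as the full explanation only if pale-allele reads traverse its junctions and all three original clusters disappear. Otherwise, we will recheck the assembly and look for an additional variant.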